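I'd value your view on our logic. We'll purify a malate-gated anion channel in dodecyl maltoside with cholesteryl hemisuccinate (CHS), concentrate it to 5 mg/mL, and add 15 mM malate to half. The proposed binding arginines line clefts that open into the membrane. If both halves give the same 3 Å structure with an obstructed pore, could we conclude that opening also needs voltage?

Splitting one batch matches the additives, but it doesn't show that they are inert. A weak binder in great local excess can fill a site in test and control alike, leaving no difference to measure. This happens in assays where an enzyme's product displaces a dye from a molecular cage. The solvent DMSO gets there first, and even perfectly matched wells all start dim and barely change.

Your cage is the arginine site, and the early arrival could be CHS. It is enriched in micelles, and with its sterol in a cleft, its succinate can bind where malate should. This apparently holds the channel in lipid-plugged states, although competition is only inferred from overlapping sites in one channel. You might credit voltage with a limitation that your additive created.

You could claim only that no malate-dependent change was detected in the presence of CHS. To go further, leave CHS out from solubilisation onward and repeat both halves, so that you can separate malate's effect from that of removal. Classify on the pore and clefts with symmetry off, and compare lipid occupancy. If the same obstructed classes persist, then test bilayers and voltage.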